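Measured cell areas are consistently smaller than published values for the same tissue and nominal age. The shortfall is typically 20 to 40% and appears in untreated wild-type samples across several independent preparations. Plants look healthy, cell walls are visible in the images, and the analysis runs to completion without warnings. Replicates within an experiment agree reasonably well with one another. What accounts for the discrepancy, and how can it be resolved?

My best bet is that your analysis counts a different population of cells from the published work. Automated segmentation often includes small cells that a person would skip, such as guard cells and their precursors in leaf epidermis, and can split large cells into fragments. It may also miss large or highly lobed pavement cells altogether. Discarding cells that touch the image border also removes the largest ones preferentially. All of this is reproducible and produces no warnings.

To check, overlay the outlines on five raw images and hand trace about 30 cells chosen by the published criteria, whether or not the software found them. If the same cells agree between methods but the overall means differ, match the inclusion rules, check any maximum size filter, and use larger or tiled fields. If cells are split, increase the smoothing or merge the fragments. If outlines sit inside thick walls, expand them to the wall midline. If large cells are still missed, use hand tracing, since a loss that depends on size and shape cannot be fixed with one correction factor.

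Calibration is the next suspect, and is quick enough to check first. A length error of only 11 to 23% would explain your whole shortfall, and hand tracing would share it. Image a stage micrometer with the same objective and zoom, and put it through the same export and resizing steps. If the scale is wrong, multiply existing areas by the square of the ratio of true to assumed pixel size.

If both checks pass, the cells are probably really smaller. Days after sowing and days after germination can differ by two or three days, which matters greatly during expansion. Light, medium, accession and sampling position also affect size, with cells at the base of a growing leaf lagging behind those at the tip. Match these to the published conditions, compare whole organ size, and sample again two and four days later. Cells that catch up point to staging. If you fix or clear the tissue, compare a fresh sample for shrinkage.

Should the offset persist with validated measurements, report your conditions and compare treatments against wild type grown alongside. Absolute cell areas often differ this much between laboratories.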